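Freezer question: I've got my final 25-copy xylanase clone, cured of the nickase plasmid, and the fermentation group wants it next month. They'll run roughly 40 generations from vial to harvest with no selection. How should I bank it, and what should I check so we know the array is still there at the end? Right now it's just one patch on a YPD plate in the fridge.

Freeze it this week, then test a thawed vial in a mock production run. Tandem arrays can shrink by ordinary recombination even without nickase, especially if losing copies speeds growth.

- Streak the patch now and freeze some of it as insurance. Grow four to six single colonies overnight in YPD, freeze each, and measure copy number from those same cultures.
- Choose one near 25 copies with good xylanase activity, and confirm it fails to grow on the plasmid's selection.
- Make about ten master vials in 15 to 20% glycerol at minus 80 °C, split between two freezers. Grow one briefly to make single-use working vials.
- Passage three cultures from a working vial for 50 to 60 generations without selection, matching production medium and induction. Each 1:1,000 dilution gives about ten generations.
- At the start, around generation 40 and the end, measure copy number by ddPCR or qPCR against a single-copy gene, plus activity per biomass. Test 10 to 20 final colonies too, since averages can hide collapsed arrays.

Agree on a pass mark beforehand, such as retaining 80 to 90% of copies and activity at generation 40. If it fails, try a sibling clone, shorten the seed train or keep expression off until production, if the promoter allows. Ask the fermentation group to save inoculum and harvest pellets for the same check.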